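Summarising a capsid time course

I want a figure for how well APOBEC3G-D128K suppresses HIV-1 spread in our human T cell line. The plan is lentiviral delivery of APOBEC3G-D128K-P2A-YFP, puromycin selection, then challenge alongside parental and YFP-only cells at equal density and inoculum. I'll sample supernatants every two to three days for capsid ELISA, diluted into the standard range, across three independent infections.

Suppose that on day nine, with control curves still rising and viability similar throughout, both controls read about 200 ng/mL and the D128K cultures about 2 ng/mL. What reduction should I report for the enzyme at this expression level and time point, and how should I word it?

The ratio is 200 divided by 2, or 100-fold, which corresponds to a 99% reduction. The control curves are still rising and viability is similar, so neither a plateau nor cell loss is distorting the comparison. Agreement between parental and YFP-only cells argues against an effect of transduction or the marker.

P2A cleavage leaves about 20 extra residues on the enzyme's C terminus, which raises the question of whether it works normally. However, packaging depends mainly on the N-terminal domain, and APOBEC3G remains antiviral with small C-terminal tags. Any impairment would also weaken the protection, so it could not explain a 100-fold drop. The tail needs only to be identified in your description of the construct.

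Calculate the ratio to YFP-only cells for each infection, then give the geometric mean with a confidence interval calculated on the log scale. Include the day, because differences in a spreading infection accumulate over successive rounds of replication.

You can report: "At the expression level achieved with the APOBEC3G-D128K-P2A-YFP vector, APOBEC3G-D128K reduced supernatant HIV-1 capsid approximately 100-fold (99%) on day nine, from about 200 ng/mL in parental and YFP-only controls to about 2 ng/mL, with similar cell viability across three independent infections."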